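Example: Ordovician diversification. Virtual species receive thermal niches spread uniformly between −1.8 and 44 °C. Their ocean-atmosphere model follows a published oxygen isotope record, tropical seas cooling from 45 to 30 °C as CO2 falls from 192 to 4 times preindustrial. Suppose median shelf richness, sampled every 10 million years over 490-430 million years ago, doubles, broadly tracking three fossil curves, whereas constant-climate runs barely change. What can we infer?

Niches spread between these limits overlap most near 21 °C, so cooling from 45 to 30 °C takes tropical shelves from temperatures that no virtual species tolerates to ones that many do. The nearly flat constant-climate runs show that continental movement alone contributes little in this model.

Might another temperature reconstruction reverse the trend? It would need to show no net cooling, or seas already so mild that cooling moved most shelves away from the optimum. Oxygen isotope reconstructions differ in absolute temperature and timing, but broadly agree on a very warm Early Ordovician followed by cooling. Even a fall from 38 to 30 °C would raise tropical richness. The choice of record therefore affects the size and timing of the gain, while leaving its direction intact.

We can infer that cooling is sufficient to double shelf richness in the model. The broad match to three fossil curves supports cooling as a plausible major driver of the real diversification, acting by making more shelf habitat thermally suitable.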